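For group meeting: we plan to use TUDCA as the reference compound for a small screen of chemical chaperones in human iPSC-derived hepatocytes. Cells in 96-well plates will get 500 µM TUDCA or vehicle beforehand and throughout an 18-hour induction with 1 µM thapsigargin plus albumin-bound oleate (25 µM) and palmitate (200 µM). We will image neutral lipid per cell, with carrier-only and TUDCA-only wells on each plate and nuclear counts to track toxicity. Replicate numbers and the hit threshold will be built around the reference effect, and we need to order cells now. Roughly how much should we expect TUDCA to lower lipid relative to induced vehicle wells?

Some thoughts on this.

For TUDCA to lower your signal, it has to relieve the stress thapsigargin causes in these cells, and that relief has to reduce stored lipid within 18 hours. The dose is conventional, and pretreatment gives it a fair chance. Nuclear counts should expose major cell loss, while TUDCA-only wells cover effects on baseline staining, so those issues worry me little.

The rescue itself is less secure. Thapsigargin at 1 µM should keep SERCA essentially fully inhibited, and a chemical chaperone does not remove that block. TUDCA is also a conjugated bile acid whose efficient uptake depends on transporters such as NTCP, which are often low in iPSC-derived hepatocytes. Its reputation in liver may not carry over to your cells.

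Even if stress signaling falls, the cells still receive 225 µM fatty acid and can esterify it regardless. Only the extra lipid caused by stress is obviously available for rescue. If that were half the signal and TUDCA removed a third of it, the total would fall by only about 17%. Healthier cells might also store more palmitate as triglyceride, offsetting the decrease. None of your controls establishes this window before you have sized the screen around it.

My planning expectation is therefore a small reduction, roughly 0 to 20%, with no detectable effect a real possibility. That range is a judgment, and a larger rescue is possible, but I would not base the order on one. Buy enough cells for one pilot plate first, comparing fatty acids alone with full induction, each with and without TUDCA. Then set replicates and the hit threshold from the measured variability and the thapsigargin-dependent increase, keeping TUDCA as the reference only if it clearly lowers lipid.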